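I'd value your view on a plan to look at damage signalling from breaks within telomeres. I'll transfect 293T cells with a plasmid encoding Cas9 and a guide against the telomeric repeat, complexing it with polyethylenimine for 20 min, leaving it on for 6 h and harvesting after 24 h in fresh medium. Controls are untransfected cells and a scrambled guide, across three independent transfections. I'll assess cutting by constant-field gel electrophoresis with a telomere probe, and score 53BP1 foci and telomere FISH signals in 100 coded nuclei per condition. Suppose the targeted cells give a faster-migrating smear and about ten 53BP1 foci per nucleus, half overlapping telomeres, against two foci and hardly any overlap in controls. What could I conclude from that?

Let's draw a telomere and mark where Cas9 can cut. The repeat supplies a PAM every six bases, so there are potential sites all along it. We should therefore ask whether repeated cutting could strip the ends bare, leaving damage that our probe cannot see.

For that to overturn our reading, most affected ends would have to lose essentially all their repeats. We would then expect fading FISH signals and 53BP1 foci with hardly any telomere overlap. Instead, we have about five foci per nucleus sitting on detectable telomeric DNA, along with fragments long enough to form a hybridising smear. Some ends may be cut too short to detect, and they could account for some of the other five foci, but that would make us undercount telomeric damage. Comparing FISH spot number and intensity in our existing images will show whether loss is extensive.

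Next, could the transfection itself produce this? Polyethylenimine and Cas9 expression can stress cells, and dying cells fragment their DNA. But the scrambled guide shares those exposures and stays at two foci without the smear. General damage would also be scattered across the nucleus, and telomeres occupy far too little of it for half the foci to land on them by chance.

So we can conclude that targeted Cas9 cuts telomeric DNA and triggers a local damage response that recruits 53BP1 in these 293T cells. The gel supports the physical breakage, and the overlap places the signalling at telomeres. The plan is sound for that purpose. We should treat five telomeric foci per nucleus as a snapshot that probably undercounts damaged ends, and leave the origin of the remaining foci open. Whether the breaks are subsequently repaired is a separate question, for which we would need a time course after cutting stops.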